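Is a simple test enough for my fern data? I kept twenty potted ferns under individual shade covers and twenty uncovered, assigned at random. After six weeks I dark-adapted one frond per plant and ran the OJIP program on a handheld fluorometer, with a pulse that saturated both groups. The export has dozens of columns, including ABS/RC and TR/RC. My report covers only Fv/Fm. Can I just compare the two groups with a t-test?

Yes. Take Fv/Fm = (Fm − F0)/Fm for each plant, check for outliers and strong skew, and run Welch's t-test. Report the difference with its confidence interval.

Shade experiments need extra care when you compare fluxes per reaction centre, such as those other columns. They rely on the initial slope, which is flattened by excitation passing between photosystems, and growth light can change how much passes. Your only outcome uses just the starting and maximum fluorescence, so a connectivity correction would leave it unchanged. Go ahead as planned.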